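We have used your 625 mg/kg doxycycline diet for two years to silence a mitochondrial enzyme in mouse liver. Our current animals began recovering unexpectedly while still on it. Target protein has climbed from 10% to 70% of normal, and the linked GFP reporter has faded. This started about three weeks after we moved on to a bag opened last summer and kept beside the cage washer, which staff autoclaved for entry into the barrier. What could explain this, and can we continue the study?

The mice are almost certainly getting too little active doxycycline. Autoclaving degrades it, as do months of warmth and humidity, and fading GFP suggests the hairpin is switching off. In order of likelihood, I would consider:

1. Degraded diet. Replace it now with fresh, irradiated 625 mg/kg diet, and arrange barrier entry by disinfecting the packaging. Store it sealed, dark and dry at 4°C, and change hopper food weekly.
2. Reduced intake. Autoclaving can harden pellets, so check body weights and food consumption. Fresh diet fixes this too.
3. Transgene silencing or repopulation by hepatocytes that escaped knockdown. Suspect this if fresh diet fails and liver sections show GFP-negative patches or nodules. You would need a new cohort with shorter induction.

Fresh diet is also your quickest test. GFP should return within about a week, with protein falling over one to three weeks, depending on turnover. Freeze some suspect pellets and plasma before switching, for doxycycline measurement. If delivery is slow, use 2 mg/ml doxycycline in sweetened water, protected from light and changed every two to three days, and watch hydration.

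You can continue if your question tolerates interrupted knockdown, but confirm suppression, switch controls too, and analyse this cohort separately. If the endpoint requires continuous suppression, restart. Check which other cages received that bag.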